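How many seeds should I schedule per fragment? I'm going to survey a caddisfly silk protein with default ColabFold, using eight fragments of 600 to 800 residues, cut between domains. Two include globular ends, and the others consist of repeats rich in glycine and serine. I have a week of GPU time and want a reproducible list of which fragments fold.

Best answer: Bad cuts are the obvious worry, but yours leave the domains whole. Look instead at what your replicates share, which is one search on a low-complexity query. Searches can miss most relatives of such sequences, probably through suppression of biased matches, and repeating a later step cannot restore missing input.

If the default MMseqs2 search leaves your repeats almost unaligned, seed after seed may give coil. You would get a reproducible list that could wrongly exclude six fragments.

Spend the first day on alignments. Count non-gap sequences per residue, then search the unmasked fragments with Jackhmmer against UniRef90, small BFD and MGnify, initially at 50% coverage and 20% identity. It can return hundreds of times more sequences and turn coil into a consistent candidate fold, though few data say how often. Once you have compared depth over the repeats, run five models with eight ensemble passes per fragment, and spend the remaining time on independent runs to see whether the topology recurs.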